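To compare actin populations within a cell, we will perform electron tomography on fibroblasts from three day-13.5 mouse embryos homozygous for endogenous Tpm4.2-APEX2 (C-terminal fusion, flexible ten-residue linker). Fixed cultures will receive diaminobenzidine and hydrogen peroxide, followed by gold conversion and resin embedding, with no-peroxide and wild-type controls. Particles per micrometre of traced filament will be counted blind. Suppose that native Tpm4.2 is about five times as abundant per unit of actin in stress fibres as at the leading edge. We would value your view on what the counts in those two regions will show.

The counts report tagged protein, whereas the fivefold difference refers to native protein, so the first question is whether the tag changes its distribution. Tropomyosin binds actin cooperatively through head-to-tail overlaps, and a C-terminal enzyme sits beside that junction. In homozygotes there is also no untagged Tpm4.2 to assist. However, a flexible ten-residue linker lets the enzyme sit clear of the overlap, tagged tropomyosins commonly do incorporate into stress fibres, and endogenous expression avoids flooding the cell. A modest loss of affinity is plausible, but erasing the contrast would require roughly fivefold greater loss from stress fibres than from the edge. That is unlikely. The planned negative controls cannot test it, although Tpm4.2 immunofluorescence in tagged and wild-type cells would.

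The second question is whether detection efficiency cancels between regions. Both share the same fixation and chemistry, and small reagents should reach both in thin, fixed cells. Packing does differ: neighbouring deposits in a bundle may merge, while unresolved filaments would reduce the traced length. These errors act in opposite directions and need not cancel exactly. Still, tropomyosins repeat at roughly 35 nm along a filament, so small particles should be largely resolvable by tomography, provided each is counted only once.

Background cancels least well, because it adds proportionally more to the sparse region. For illustration, a background equal to half the true leading-edge signal would turn 5:1 into about 3.7:1. The wild-type and no-peroxide samples allow chemical background to be subtracted region by region, although they will not reveal unbound fusion protein.

The counts should show clearly more particles per micrometre in stress fibres, in the neighbourhood of fivefold and probably somewhat compressed, with sparse labelling at the leading edge. The design is suitable for that relative comparison, without assuming that every molecule yields one particle.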